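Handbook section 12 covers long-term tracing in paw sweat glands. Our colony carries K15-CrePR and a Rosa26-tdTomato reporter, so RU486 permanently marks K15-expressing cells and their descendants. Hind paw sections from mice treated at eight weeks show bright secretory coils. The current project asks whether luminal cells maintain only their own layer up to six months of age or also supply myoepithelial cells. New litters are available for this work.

Induce these litters as pups and let them age afterward. Treating mature glands seems safer because it avoids multipotent progenitors, but K15 appears to lose selectivity with age. Adult induction marks myoepithelial cells directly. They persist for months and can be mistaken for luminal descendants.

1. Give RU486 daily from postnatal day 5 (P5) through P9, after piloting a dose suitable for pups. This timing matters most, because it is when labeling can be confined to luminal cells. Even a two-day adult pulse marks both layers.
2. Give vehicle to separately housed litters. They reveal leaky recombination without being exposed to the drug.
3. Include an adult-induced pilot with the same reporter, expecting label in both layers. Results are mixed between labs, and dose or reporter may explain part of the age effect, so we must check it in our colony.
4. Collect baseline paws at P22. Stain for K8 to identify luminal cells and smooth muscle actin to identify myoepithelial cells, and take confocal stacks to separate the closely apposed layers.
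5. For each mouse, divide labeled myoepithelial cells by all labeled coil cells. Proceed only if this fraction is near zero and luminal labeling clearly exceeds that in vehicle controls. Otherwise, lower the dose within P5–P9 or validate another luminal driver, because a mixed starting population cannot answer the question.
6. Collect induced littermates at P180 without further RU486, since redosing would mark both layers. Collect age-matched vehicle controls too, because leak can accumulate in adulthood.
7. Compare P180 with P22, scoring coil, duct and epidermis separately so that one compartment does not obscure another. Consider a fate change only if myoepithelial labeling exceeds what starting contamination and leak could explain.

Do not move dosing later for convenience, because specificity between P9 and P21 is unmapped.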